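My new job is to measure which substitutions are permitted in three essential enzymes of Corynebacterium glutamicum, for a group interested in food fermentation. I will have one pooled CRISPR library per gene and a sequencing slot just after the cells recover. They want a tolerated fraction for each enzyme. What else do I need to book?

I need more culture time and later sequencing. In E. coli SX43 in rich medium, fabZ, lpxC and murA libraries lose edits after recovery, unevenly, so early fractions exceed late ones. I should check for that here, following known lethal edits through intermediate samples to test the timing. A late count isn't proven more accurate, and could cost me viable slow growers, but it gives me a workable common basis. I'll keep the recovery sample, passage all three for about 15 more generations, and report detected over designed edits there, with each decline.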